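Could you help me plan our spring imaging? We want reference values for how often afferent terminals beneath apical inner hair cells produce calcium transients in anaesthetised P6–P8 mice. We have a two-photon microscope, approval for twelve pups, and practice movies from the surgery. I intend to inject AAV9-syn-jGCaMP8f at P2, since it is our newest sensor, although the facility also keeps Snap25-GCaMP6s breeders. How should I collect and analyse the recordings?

Each event in such a movie begins when calcium binds indicator inside a tiny terminal, and it is counted only if the extra photons stand out from noise. The measured rate therefore depends on how much indicator the terminal holds.

For that reason, use the Snap25-GCaMP6s breeders. With your proposed injection, even at high titre, you risk detecting only about a tenth as many events, apparently because expression is weak. Neither good immunostaining nor normalising to labelled terminals solves this.

Then proceed as follows.

1. Open the apical bone while keeping the membranes of the cochlear duct intact. Tearing them enlarges and prolongs the supporting-cell waves that synchronise hair cells.
2. Image every field for at least five minutes. Include the pillar and modiolar sides, as pillar terminals are busier.
3. Replace frames blurred by breathing so that timing is retained, correct sideways drift, and interpolate the traces over the gaps.
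4. Apply a top-hat filter and Voronoi-Otsu labelling to the mean image. Allocate terminals to their nearest hair cell, using trace correlation for doubtful cases.
5. Calculate ΔF/F0 = (F − F0)/F0, where F0 is the baseline. Retain peaks greater than twice the trace's standard deviation, with a half-maximum width above 200 ms.
6. Divide counts by recording time for terminal rates. For hair cell rates, first pool the terminals and merge peaks within one second.
7. Report the active fraction of visible terminals alongside the recording length.

Expect around four terminals per hair cell in a plane, and one or two pooled events each minute. If you get several times fewer events, plot rate against brightness and noise before proposing a biological reason.

The evidence for blaming expression is limited, as sensor, delivery and strain effects have not been separated. Describe your values as detected transients, since they are not individual spikes and transgenics can miss events too.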